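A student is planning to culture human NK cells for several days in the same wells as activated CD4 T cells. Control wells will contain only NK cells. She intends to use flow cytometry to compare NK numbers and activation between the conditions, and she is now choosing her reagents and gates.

**Why would a CD3−CD4− gate mislead her?**
NK cells can acquire CD3 during contact, and apparently some CD4. Excluding them undercounts co-cultures, sometimes by a third or more.

**Which cells would she miss?**
She would probably miss those that received help. Evidence is limited, so she should compare activation in CD3-dim and CD3-negative NK cells.

**How should she identify NK cells?**
She should dye-label them before mixing, or select CD56+ cells with NKp46 or CD16. Among live singlets, she should retain dim CD3 and CD4 staining, excluding events as bright as neighbouring T cells.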